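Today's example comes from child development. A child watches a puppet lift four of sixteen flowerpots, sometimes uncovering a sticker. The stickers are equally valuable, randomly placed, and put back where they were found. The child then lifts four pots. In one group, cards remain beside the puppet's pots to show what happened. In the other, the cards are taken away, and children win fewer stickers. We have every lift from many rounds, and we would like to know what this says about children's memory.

You could subtract the group means and call the answer forgetting. But taking away the cards may change what a child attempts. Among adults, hiding a demonstration can prompt a minority to reproduce all of it, failures too, despite practice and good comprehension. Those people retain every location, yet their errors can yield the same average as forgetting. The evidence comes from one timed adult task, so check your children as follows.

First, give both groups the same spread of demonstrations, from no stickers to four. Bad demonstrations expose copying best.

Second, count each child's skipped sticker pots, M, and revisited empty pots, F. Plot the individual rates and look for a separate cluster.

Third, flag rounds matching all four puppet choices, leaving out perfect demonstrations, where matching is sensible. Flag rounds avoiding all four as well, leaving out demonstrations with no stickers.

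Fourth, and this matters most, classify each child. Anyone showing either pattern on at least half the eligible rounds is a habitual copier or avoider. Compare their frequency between groups, inspect the distribution, and try other cutoffs.

Fifth, consider luck. With N pots, k lifts and h demonstrated stickers, remembering only the successes and guessing the rest gives an exact match with probability 1/C(N−h, k−h), where C counts combinations. With two stickers shown, ours is 1/91.

Sixth, plot errors against the puppet's success. Copying produces none after perfect demonstrations, whereas forgetting sticker locations still produces omissions.

Seventh, calculate expected stickers lost as (1−p)M + pF, where p is the chance that an untouched pot holds one. Report the group gap with and without habitual copiers. If it largely disappears, look to that subgroup, remembering that this split is descriptive because the condition affects who copies.

To learn why they copy, ask what they were trying to do, and test recall of pots and contents separately.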